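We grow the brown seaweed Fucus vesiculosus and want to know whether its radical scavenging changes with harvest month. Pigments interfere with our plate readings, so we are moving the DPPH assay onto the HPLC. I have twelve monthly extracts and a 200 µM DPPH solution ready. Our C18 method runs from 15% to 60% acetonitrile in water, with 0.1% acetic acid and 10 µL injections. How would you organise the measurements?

The change that matters most is to use far more DPPH. A gradient that begins mostly aqueous converts some radical to DPPH-H on its way to the detector. This could consume your entire 200 µM, leaving the months indistinguishable, and even 1 mM can disappear. Find out what your system needs as follows.

1. Remove the acetic acid, which creates extra peaks and spoils the separation of the two forms.
2. Prepare DPPH in methanol at 0.5, 1, 1.5, 2, 2.5 and 3 mM. Inject 10 µL of each, without extract, under your gradient.
3. Measure the radical at 517 nm and DPPH-H at 330 nm. The latter emerges earlier and has no 517 nm band.
4. Plot radical area divided by DPPH-H area against concentration. Locate where the rise stops, and confirm that the detector is still linear there.
5. Adopt a final concentration beyond that bend. Expect something like 2.5 mM, though this guidance comes from a single system. Repeat the series after changing the column, gradient or injection volume.
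6. For 2.5 mM, add 100 µL of extract to 500 µL of 3 mM DPPH, and make a control with extraction solvent. You will need stronger extracts than on plates. Give every vial the same time in the dark, such as 50 minutes.
7. Compute 100 × (control area − sample area)/control area at 517 nm.

Before comparing months, check that inactive flavone and the radical leave each other's peaks unchanged. Also see where your calibration line reaches zero area, because an excellent R² can conceal a loss that inflates inhibition by roughly a tenth even at 2.5 mM. For absolute values, convert areas to concentrations, staying within the calibrated range. If the separation allows, repeat one extract with a 30% start and look for close agreement.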